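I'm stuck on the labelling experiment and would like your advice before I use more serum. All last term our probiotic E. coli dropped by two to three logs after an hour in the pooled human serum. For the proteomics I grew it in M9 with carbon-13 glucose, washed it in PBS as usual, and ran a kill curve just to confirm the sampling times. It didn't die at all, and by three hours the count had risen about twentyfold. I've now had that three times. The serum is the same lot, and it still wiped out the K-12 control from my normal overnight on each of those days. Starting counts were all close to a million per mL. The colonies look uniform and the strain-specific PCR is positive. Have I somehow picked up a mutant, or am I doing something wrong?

Most likely neither. The switch to M9 is the likeliest cause: some E. coli that are killed after growth in rich broth multiply in serum after growth in glucose minimal medium, possibly through changes in capsule, LPS or outer membrane composition. Your K-12 shows that the complement works, but it came from your normal overnight, so it doesn't control for M9.

A difference in growth phase is the next candidate, which you can fix by harvesting at a matched stage. A mutant is less likely, especially if the three cultures came from separate colonies, although PCR wouldn't exclude one. The carbon-13 is very unlikely to matter.

To settle it, grow one colony from your stock in both your usual medium and M9 with unlabelled glucose, harvesting each at mid-log and stationary phase. Also regrow a few serum survivors in your usual medium. Use 100 µL reactions to save serum, plate at zero, one and three hours, and include heat-inactivated serum (56 °C, 30 minutes). If resistance follows M9 and disappears on regrowth, it is physiological. If it persists, sequence those isolates and restart from frozen stock.

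Hold off on the proteomics, because these cells wouldn't show you the killing you saw last term. Try a carbon-13 rich medium, checking the kill curve first, or use label-free quantification in your usual broth. Freeze pellets from both media too, since comparing them may reveal what protects the cells.

For the probiotic's safety, report both results and go by the higher survival. M9 may be the better guide to cells in the gut, which you can check with uncultured cells from the faeces of mice colonised with your strain alone.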